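Opposing changes can disappear when they are folded into one measurement. Microbiologists who track cultures by their heat output face this with toxic additives. Maximal growth rate may rise while apparent nutrient affinity falls, leaving the observed rate nearly normal. Only by estimating the two separately, at each stage of growth, do they see how much the additive has done.

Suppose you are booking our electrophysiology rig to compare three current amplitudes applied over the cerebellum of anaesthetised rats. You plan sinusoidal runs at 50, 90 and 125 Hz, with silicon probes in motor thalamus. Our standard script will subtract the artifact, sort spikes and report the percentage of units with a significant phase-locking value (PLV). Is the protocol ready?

Look at the final step, where the script sums one vector per spike. Any sum of contributions with different directions can be small even though each is substantial. PLV is your equivalent of the observed growth rate, and spikes on opposite halves of the cycle are the offsetting changes.

In this preparation, units often lock to two phases about 180° apart, most commonly at highly effective frequencies such as your upper two. Their PLV can approach zero. You would undercount responders and might dismiss an amplitude that works well.

Please amend the analysis before starting. You needn't fit the components separately as the microbiologists do, because doubling the phases aligns them.

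For every unit, frequency and amplitude, plot the phase histogram and compute both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, where θ is spike phase. Count a response when the larger exceeds 4.2/√N for N spikes, and label it bimodal only if PLV2 is the larger. Since residual artifact can imitate two peaks, use a moving cycle-averaged template for the subtraction and compare spike waveforms across phases.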